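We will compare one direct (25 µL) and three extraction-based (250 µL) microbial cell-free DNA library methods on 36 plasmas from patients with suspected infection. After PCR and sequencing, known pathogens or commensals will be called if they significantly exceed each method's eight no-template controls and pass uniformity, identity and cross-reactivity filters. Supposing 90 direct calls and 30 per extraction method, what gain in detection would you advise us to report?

The direct method yields 2.5 calls per plasma, against about 0.83 for each extraction method, from a tenth of the volume. That is feasible because extraction loses short, damaged fragments and can add background DNA that raises the calling threshold.

With so little microbial DNA in plasma, I would ask whether the extra calls could be contaminants. To erase the gain, the direct method would need about 60 more false calls than its comparators, or nearly two per library. Reagent or handling contamination that frequent should also appear in its eight no-template controls, and each method is judged against its own background. Recurring contaminants would therefore largely be excluded, while sporadic ones would have to strike the direct libraries heavily and selectively. Anything introduced at blood collection is present in the plasma given to all four methods, and the extraction workflows involve more reagents and transfers. A few stray calls may survive, but they are unlikely to explain a difference this large.

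I would advise reporting threefold as many microbial detections with the direct method, 90 versus 30, using tenfold less plasma. Give a confidence interval that respects the pairing of the 36 samples, and describe the result as detection of pathogen and commensal DNA, since that is what the calls count.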